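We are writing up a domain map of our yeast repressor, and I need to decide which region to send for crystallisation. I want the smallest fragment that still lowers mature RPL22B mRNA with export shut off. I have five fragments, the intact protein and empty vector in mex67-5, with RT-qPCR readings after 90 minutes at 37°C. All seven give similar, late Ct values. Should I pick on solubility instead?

Repeat the panel in mex67-5 rrp6Δ before choosing anything. Your late empty-vector Ct suggests that the nuclear exosome is removing retained message. With so little left, active and inactive fragments would give the same answer, and you could crystallise the wrong region.

Start with vector alone. Grow it selectively at 25°C to early log phase, then sample before warming and after 15, 30, 60 and 120 minutes at 37°C. Take the first time at which old transcript has largely decayed and spliced RNA sits comfortably within the quantitative range. Waiting longer can cost you the recovered signal.

Next, test whether this works for your target, as the evidence is sparse and other groups have had mixed results. Alongside wild type and both single mutants, look for recovery in the double mutant and renewed loss with intact repressor. Confirm retention by in situ hybridisation.

Finally, normalise spliced RNA to SCR1 and compute 1 − fragment/vector under identical conditions, comparing it with repression before the shift. Choose the shortest fragment that approaches the intact protein. If the control stays near detection, postpone the decision.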